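Being given food doesn't guarantee being nourished, and the gap can look like biology. I've been reading about mouse pups separated from their mothers and weaned early. On recovery gel they are underweight with raised stress hormone, while on wet chow they're nearly normal. Poor nutrition possibly explains the "stress".

The opposite error turns up with fly larvae, which seem indifferent to Erwinia in yeast paste until the paste sits on nutrient agar. The bacteria probably need extra nutrients to become repellent. So a shortfall might either invent an effect or erase one.

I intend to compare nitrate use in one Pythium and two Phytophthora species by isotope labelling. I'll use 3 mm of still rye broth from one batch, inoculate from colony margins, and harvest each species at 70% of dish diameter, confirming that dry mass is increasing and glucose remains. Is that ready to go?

I'm inferring full nutrition from partial signs, which leaves any missing ingredient free to shape the result. My equivalent of the gel or plain agar is ageing broth. As its amino acids run out, Phytophthora greatly increases its nitrate use while Pythium may barely change, so even equal depletion could distort the species difference.

It isn't ready. My target means 49% coverage, probably too late when half the free amino acids can be gone at 20%. Both checks could miss this, since mass rises after exhaustion and glucose isn't nitrogen. I'll first measure amino acids in spent and uninoculated broth across colony sizes, and pick each species' size with about half or more left. Then I'll assay every experimental dish, provisionally keeping those with 40–70% remaining.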